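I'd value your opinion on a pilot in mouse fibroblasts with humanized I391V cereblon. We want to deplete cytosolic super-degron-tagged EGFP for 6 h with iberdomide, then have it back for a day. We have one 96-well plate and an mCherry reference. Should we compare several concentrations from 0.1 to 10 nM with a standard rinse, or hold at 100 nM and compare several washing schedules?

Weak substrate recruitment is the usual fear in mouse cells, but your humanized cereblon deals with that.

The real choice is between limiting an exposure and trying to clear it afterwards. When tiny amounts suffice, a surplus can remain effective despite rinsing, probably because some never leaves the cells.

Even with ordinary mouse cereblon, EGFP's return after 100 nM falters between 3 and 6 h, and a second wash doesn't help. Your cells may be 10–100 times more sensitive. Harder washing is untested, but I suspect you could spend the whole plate without finding a stable recovery.

So compare concentrations. In wild-type cells, 10 nM costs little depletion speed and gives a durable return to around 70%, and your equivalent may well be lower. Use 0.1, 0.3, 1, 3 and 10 nM plus vehicle, all rinsed alike, and measure at 0, 3, 6 and 24 h. Pick the least drug that removes enough EGFP while leaving the 6 and 24 h values near or above the 3 h value.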